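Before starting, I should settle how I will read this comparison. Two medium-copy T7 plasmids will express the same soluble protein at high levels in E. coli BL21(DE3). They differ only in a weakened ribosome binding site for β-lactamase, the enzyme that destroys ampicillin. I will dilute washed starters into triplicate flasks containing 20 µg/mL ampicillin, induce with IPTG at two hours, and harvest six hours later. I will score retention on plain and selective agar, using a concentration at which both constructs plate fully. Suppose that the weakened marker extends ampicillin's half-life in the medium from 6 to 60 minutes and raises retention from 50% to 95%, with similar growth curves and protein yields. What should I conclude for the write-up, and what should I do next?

The tempting reading is that slower ampicillin destruction maintains selection throughout expression, so the first thing to work out is how much drug remains. With a 60-minute half-life, 20 µg/mL becomes 5 at induction, 1.25 two hours later and about 0.08 at harvest. Susceptible E. coli typically needs a few µg/mL for inhibition, and decay should accelerate as cells multiply. Even the improved culture therefore probably spends most of induction without selection. With a six-minute half-life, selection ends within about twenty minutes.

That still leaves roughly two extra hours of early killing, which could matter. Washing removes free enzyme but keeps any plasmid-free cells in the starter, and those that survive can outgrow producers once IPTG is added.

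However, the marker does more than clear the medium. β-lactamase must be synthesized and exported, so making less could relieve a burden on induced cells. Similar growth curves argue against a large cost, but turbidity says little about survival. Poor plating of the weakened construct can be dismissed, since both plate fully and that error would lower its apparent retention.

The similar yields also need explaining, because nearly twice the share of producers might be expected to give more protein. Strong T7 expression is known to leave many cells unable to form colonies, even on plain agar. A small plasmid-free minority could thus supply half the colonies while contributing little biomass. Alternatively, loss could occur after most of the protein has been made.

The write-up should report that the weakened marker slows ampicillin loss and raises the resistant fraction of colony-forming cells, without improving yield. Sustained selection is very unlikely to be the cause, while early removal of plasmid-free cells is plausible but unproven.

The next experiment should split each washed starter into flasks with and without ampicillin, recording absolute counts on both agars at inoculation, induction and intervals until harvest. An advantage that requires the drug would support early selection, whereas one that persists without it would point to starter composition or marker burden, which the inoculation counts would help separate.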